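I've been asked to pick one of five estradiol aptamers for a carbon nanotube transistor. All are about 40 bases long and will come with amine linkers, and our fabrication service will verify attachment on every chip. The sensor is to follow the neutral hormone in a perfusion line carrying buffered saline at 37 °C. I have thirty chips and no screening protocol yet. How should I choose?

Failed coupling is the obvious worry, but the attachment check covers it.

What bothers me is that I'll see binding only through something that follows it. If that sequel is optional, real activity goes uncounted. Cas13d enzymes are like this: one can disrupt many genes yet look harmless by ribosomal RNA breakage, possibly because it favours other RNAs.

My sequel is probably a rearrangement of charged DNA near the channel. An aptamer that is already folded could capture estradiol invisibly, and I'd call it a dud. With cortisol on hydrogel electrochemical transistors, warming can take one aptamer from falling output, through silent binding, to rising output. I can only suspect the same of nanotubes, so I'll measure it.

I'll titrate each sequence and a nonbinding strand on three chips apiece, at 18, 25, 30 and 37 °C, letting the baseline settle first and comparing amplitudes within a chip. I'll keep the signs when fitting. Then I'll choose a reproducible responder at 37 °C, whichever way it goes, and calibrate it there in the perfusion buffer.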